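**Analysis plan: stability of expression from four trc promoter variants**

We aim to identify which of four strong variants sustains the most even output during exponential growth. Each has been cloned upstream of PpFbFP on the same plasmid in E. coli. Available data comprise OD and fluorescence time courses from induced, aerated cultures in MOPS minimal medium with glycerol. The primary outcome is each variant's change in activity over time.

PpFbFP slopes alone will not determine this outcome. Under these conditions its fluorescence/OD can decrease despite unchanged promoter activity, owing partly to degradation and possibly to flavin limitation. We will rebuild each variant with iLOV as the primary reporter and GFP as a reference, using identical vector, host, induction and aerobic medium. After subtracting the ratio for nonexpressing cells, we will fit log fluorescence/OD against time within exponential growth. Because iLOV has been validated with few promoters, only trends shared by GFP will count as promoter effects.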